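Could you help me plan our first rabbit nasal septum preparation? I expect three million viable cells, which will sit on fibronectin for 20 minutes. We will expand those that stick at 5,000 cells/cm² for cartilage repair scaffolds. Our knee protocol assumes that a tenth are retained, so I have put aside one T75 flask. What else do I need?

Measure attachment on a pilot digest, and have space for far more cells. In human septal digests, about half can stick, well beyond what joint figures or progenitor markers suggest. That does not establish a rabbit yield, but it makes your knee assumption unsafe.

Divide attached cells by seeding density to get area. A provisional ceiling of 70% gives 2.1 million cells and 420 cm², or six T75 flasks. Replace this with your own figure by subtracting the cells in the supernatant and washes from the input. Check under the microscope, since lost cells get scored as attached.

Above all, grow unattached and unsorted cells beside the attached ones. In human septal cultures, all three look similar in standard stem cell markers and overall growth, and selection has shown no matrix gain over the unsorted digest. At matched passage, measure glycosaminoglycan after 21 days in alginate. Add collagens I and II and bone, fat and cartilage induction, as collagen expression and the multipotency of unattached cells are disputed.

Even the human results vary between laboratories, so repeat with several rabbits before committing to selection.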